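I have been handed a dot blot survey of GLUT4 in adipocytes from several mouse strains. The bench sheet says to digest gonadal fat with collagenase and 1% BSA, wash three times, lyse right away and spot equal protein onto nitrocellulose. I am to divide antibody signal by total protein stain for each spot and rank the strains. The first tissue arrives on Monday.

My ranking could partly reflect leftover albumin if I simply followed the sheet. Three washes can leave enough BSA to pad the protein total and depress the ratio. It may bind my antibody as well, and a dot cannot separate that signal from GLUT4.

These cells only need to reach lysis, so I will drop BSA from the digest itself and every later isolation step. That seems not to cost cells, though it is barely tested. I will first prepare one fat pad both ways, compare recovery and run a western for BSA and GLUT4.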